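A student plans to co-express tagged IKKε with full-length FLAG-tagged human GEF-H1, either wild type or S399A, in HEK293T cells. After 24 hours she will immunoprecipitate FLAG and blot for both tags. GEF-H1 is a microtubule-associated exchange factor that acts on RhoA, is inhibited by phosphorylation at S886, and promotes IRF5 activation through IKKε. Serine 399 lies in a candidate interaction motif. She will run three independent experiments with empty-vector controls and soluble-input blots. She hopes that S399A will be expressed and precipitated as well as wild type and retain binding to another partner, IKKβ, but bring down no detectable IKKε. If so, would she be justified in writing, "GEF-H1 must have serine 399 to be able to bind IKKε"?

The controls deal with the usual reasons for a missing band. Soluble inputs would reveal poor expression or loss of either protein to the pellet, the FLAG blot would show equal recovery, and empty vector covers binding to the beads. Retained IKKβ binding would argue against global misfolding. A bridging protein remains possible, but her sentence does not claim direct contact.

The harder issue is the phrase "to be able to bind." A point-mutant pull-down reports binding capacity when mutant and wild type are equally available to the partner, as is plausible for a freely soluble fragment. Full-length GEF-H1, however, moves between an inhibited, microtubule-associated state and a released, active one. It also spends 24 hours acting on RhoA and the cytoskeleton, which can feed back on its own regulation. S399A could therefore remove a residue needed for binding, or it could shift the protein toward the S886-phosphorylated state while leaving the binding surface intact.

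Would her controls separate these possibilities? Inhibited protein can be folded and fully soluble after cold lysis, which disassembles microtubules. IKKβ would expose the shift only if it preferred the same state as IKKε, and nothing stated establishes that. Both explanations could thus give exactly the blots she hopes for. The shift is only a risk, but if it occurred, relieving inhibition could restore binding without serine 399, making her sentence false. Supporting that sentence would take further work, such as showing that S399A also abolishes binding in an S886A background.

Her experiment is sound for a narrower claim, so I recommend running it as planned and writing, "The S399A substitution abolishes detectable co-immunoprecipitation of IKKε with full-length GEF-H1 in HEK293T cells, while preserving association with IKKβ."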